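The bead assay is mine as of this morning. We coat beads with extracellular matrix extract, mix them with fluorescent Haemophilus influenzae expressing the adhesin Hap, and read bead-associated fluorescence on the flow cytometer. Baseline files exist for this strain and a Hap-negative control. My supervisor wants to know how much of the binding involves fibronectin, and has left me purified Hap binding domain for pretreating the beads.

Hap also drives microcolony formation by binding to other Hap molecules. If I load beads with its domain, I may simply exchange matrix sites for Hap sites. The cytometer would report similar brightness, and I would wrongly dismiss the matrix ligands. I cannot count on a simple saline buffer to prevent that.

The answer should therefore rest on another fibronectin-binding adhesin domain. I must first confirm that it covers the region Hap uses and does not itself bind the bacteria. Each bead batch will be split among that protein, a nonbinding counterpart, Hap domain and buffer, with proteins initially at 6 µM and washed away before bacteria are added.

I will calculate 100 × treated mean fluorescence / buffer mean fluorescence over three independent runs. I also need microscopy of every tube to measure the aggregated fraction, since a singlet gate could discard the very clumps I am looking for.

Selective inhibition by the alternative domain would implicate fibronectin. An undiminished signal with new aggregates after Hap would leave fibronectin in contention. Bridging is only my conjecture here, so I will also test both strains against beads carrying Hap domain alone.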